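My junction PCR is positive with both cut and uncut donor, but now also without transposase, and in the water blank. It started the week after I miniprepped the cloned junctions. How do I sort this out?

This is almost certainly carryover from the cloned junctions. A miniprep holds billions of perfect templates per microlitre, and a positive water blank means they have reached your reagents, pipettes or bench.

- Discard open water, primer dilutions, buffer and polymerase mix. Reorder the primers if you opened the stocks after the minipreps.
- Clean benches, racks and pipette exteriors with fresh 10% bleach for ten minutes, then rinse. Ethanol won't destroy DNA.
- Set up PCRs with filter tips and dedicated pipettes, away from minipreps and gels.

For the quickest check, run four water blanks with fresh reagents and borrowed pipettes in another room. Alongside them, test your donor, reaction buffer and transposase separately, since these may be contaminated too. Add a very dilute positive control last.

If the blanks clear, replace any stock that remains positive. If only the donor still gives a band after a fresh prep, sequence the product, because PCR template switching between the ends can mimic joining, as can junctions formed in E. coli if the donor encodes transposase.

If the blanks stay positive, move one primer outside the fragment you cloned, so that the contaminant cannot amplify. dUTP and UNG won't remove this plasmid contamination.

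Your results from before the minipreps are probably fine, but repeat everything since, including the cut versus uncut comparison.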